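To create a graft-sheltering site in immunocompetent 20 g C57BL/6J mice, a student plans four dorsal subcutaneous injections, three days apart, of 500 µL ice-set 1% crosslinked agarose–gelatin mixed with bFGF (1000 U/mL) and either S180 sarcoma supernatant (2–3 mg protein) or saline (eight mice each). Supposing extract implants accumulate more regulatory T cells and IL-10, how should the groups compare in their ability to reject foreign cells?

I first need to separate rejection inside the implant from rejection elsewhere in the mouse. Regulatory T cells act largely through contact and short-range signals, and IL-10 is short-lived, so their accumulation in a gel mainly predicts local protection.

Subcutaneous plug methods grew up around Matrigel, which stays solid at body temperature and binds growth factors. Does this material do the same? Plain ice-set gelatin would melt, but agarose stays set at 37 °C and crosslinking stabilises the gelatin, so I expect a lasting depot that bFGF can help vascularise. Protein retention is less assured, because a 1% gel is porous and much of the extract will diffuse out.

Could that leakage suppress the whole animal? Four doses total roughly 8–12 mg, which sounds substantial for a 20 g mouse, but most of it is ordinary protein. Suppressive cytokines are a tiny fraction, and they are diluted and cleared quickly once they escape. A growing tumour can alter systemic immunity through continuous secretion, whereas these are finite, cell-free doses. Some change in the draining nodes is plausible, but preventing rejection of mismatched cells at a distant site takes strong, sustained suppression, which is unlikely here.

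I also wonder about immunisation, since S180 is not syngeneic with C57BL/6J. That would matter most for a graft sharing its antigens. For unrelated cells it should be minor, and the supposed rise in regulatory T cells and IL-10 suggests that regulation is prominent at the site.

I therefore expect foreign cells placed inside extract implants to be rejected more slowly than those in saline implants, though not necessarily to survive permanently. Both groups should remain immunocompetent and reject the same cells placed elsewhere at about the same rate. Following labelled cells in the implant and, in separate mice, at a distant site would show that contrast directly.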